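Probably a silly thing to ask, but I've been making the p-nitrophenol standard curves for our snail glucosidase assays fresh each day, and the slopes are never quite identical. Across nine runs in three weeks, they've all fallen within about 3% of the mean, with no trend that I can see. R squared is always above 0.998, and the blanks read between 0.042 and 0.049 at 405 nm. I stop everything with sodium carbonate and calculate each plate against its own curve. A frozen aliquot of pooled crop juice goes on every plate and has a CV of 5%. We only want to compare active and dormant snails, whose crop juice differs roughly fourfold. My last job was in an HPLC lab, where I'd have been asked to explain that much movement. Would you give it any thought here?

No, I wouldn't. Slopes within 3% of the mean over three weeks are good for a plate assay with freshly made standards. Small differences in dilution and well volume, which sets the path length, easily account for that much movement. An HPLC, with its autosampler and fixed flow cell, can reasonably be held to tighter limits.

Your own checks cover what matters:

- Calculating each plate against its own curve corrects for daily differences that affect standards and samples alike.
- The low, steady blanks show that background isn't creeping up.
- The pooled crop juice tests the whole assay, including incubation, and its 5% CV is tiny beside a fourfold difference.

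Carry on as you are, with active and dormant snails on the same plates where you can. I'd only look into it if the pooled control began drifting steadily or landed more than about 15% from its mean.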